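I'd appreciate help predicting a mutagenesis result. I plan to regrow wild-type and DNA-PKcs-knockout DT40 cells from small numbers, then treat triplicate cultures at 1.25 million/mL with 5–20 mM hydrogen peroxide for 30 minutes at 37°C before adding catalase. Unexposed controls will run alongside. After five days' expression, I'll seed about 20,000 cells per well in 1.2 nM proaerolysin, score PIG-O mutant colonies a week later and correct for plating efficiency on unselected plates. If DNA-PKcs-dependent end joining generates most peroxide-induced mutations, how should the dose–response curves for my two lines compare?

On your hypothesis, the obvious prediction is that PIG-O mutant frequency rises with dose in wild-type cells and stays much closer to background in the DNA-PKcs knockout.

One thing that could complicate this is greater killing of the knockout. Modestly lower survival would not by itself lower mutant frequency, because you count mutants per viable cell. Damaged cells that die because they cannot join their breaks are also part of what your hypothesis predicts. That reasoning only works, however, if enough cells survive to be sampled, and at your stated doses I would not expect them to.

DT40 cells undergo apoptosis readily, and peroxide typically causes substantial killing at roughly tens of micromolar. Your range of 5–20 mM is around a hundred to a thousand times higher. Cells at 1.25 million/mL cannot clear that much peroxide quickly enough to protect themselves, and adding catalase after 30 minutes will not reverse the damage. Both lines should be almost entirely killed even at the lowest dose.

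With mutant frequencies of roughly one in a hundred thousand to one in a million, you need millions of cells to survive the treatment. Regrowing a few survivors for five days will not restore the lost sample, and correcting for plating efficiency cannot recover it either. You would get empty plates or occasional erratic counts.

Check whether you meant 5–20 µM. Run a survival curve for both lines in the low micromolar range, then choose doses that leave at least roughly 10–20% of each alive, scaling up the cultures as needed. Under those conditions, your hypothesis predicts a rising wild-type curve and a much flatter knockout curve. At 5–20 mM, expect no interpretable curve from either line.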